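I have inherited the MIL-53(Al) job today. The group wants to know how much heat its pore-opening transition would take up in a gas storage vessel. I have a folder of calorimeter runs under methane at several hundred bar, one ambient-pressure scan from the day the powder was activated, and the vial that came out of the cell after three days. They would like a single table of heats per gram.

First I must remeasure that vial as an unknown, with a wide ambient scan and quantitative diffraction either side of its transition. Gas inside pores can cause lasting changes within hours, well below published damage thresholds, moving transitions tens of kelvin and deactivating much of the powder, partly as a dense polymorph. That is only established for ZIF-4 with nitrogen, so I'll compare against fresh stock. Simply merging the files could mix two materials. I'll tabulate heats per total gram and per active gram, dividing by f = 1 − w(dense) − w(untransformed), beside the new ambient result.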